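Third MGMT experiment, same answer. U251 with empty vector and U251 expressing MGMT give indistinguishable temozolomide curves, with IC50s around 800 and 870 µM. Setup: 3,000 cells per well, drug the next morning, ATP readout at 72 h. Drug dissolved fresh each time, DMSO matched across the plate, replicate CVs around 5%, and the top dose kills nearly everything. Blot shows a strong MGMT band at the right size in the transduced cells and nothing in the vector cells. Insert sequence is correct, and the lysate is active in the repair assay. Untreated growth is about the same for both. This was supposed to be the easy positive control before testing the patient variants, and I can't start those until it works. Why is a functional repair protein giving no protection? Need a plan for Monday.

Your MGMT is probably fine, and the 72 h assay is measuring the wrong kind of killing. The O6-methylguanine that MGMT repairs kills through mismatch repair, usually after two or more rounds of replication. At three days you mostly see high-dose toxicity from N-methyl lesions, which MGMT cannot repair. In a longer assay, MGMT-negative U251 should respond at tens of µM.

For Monday:

1. Seed both lines for colonies at about 300 and 1,000 cells per well in six-well plates. In parallel, seed 96-well plates at 300 to 500 cells per well, since 3,000 will overgrow.
2. On Tuesday, give fresh temozolomide at 0, 3, 10, 30, 100, 300 and 1,000 µM with matched DMSO. One treatment is enough, as the drug decomposes within hours but the lesions persist.
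3. Include both lines with and without 10 µM O6-benzylguanine, added one to two hours beforehand and kept on, to inactivate MGMT.
4. Read ATP seven days after dosing, checking that controls are still subconfluent. Stain colonies at days 10 to 14.

I'd expect the vector curve to move well to the left, the MGMT cells to stay resistant, and O6-benzylguanine to close the gap. If so, use the seven-day assay for the variants, or colonies if those separate much better.

If both lines remain resistant, the next suspect is defective mismatch repair in your U251 stock, which makes cells tolerate the lesion regardless of MGMT. Blot for MSH2, MSH6, MLH1 and PMS2, and rebuild in a fresh, authenticated stock or in LN229. Including early-passage parental cells on Monday would show whether resistance arose during selection. If those are resistant too, try a new drug lot.

If both become sensitive, check MGMT by immunofluorescence, since a strong band can come from a minority of cells, and reselect or sort if needed.

You can make the variant lines meanwhile, though I'd keep spare virus in case the host has to change.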